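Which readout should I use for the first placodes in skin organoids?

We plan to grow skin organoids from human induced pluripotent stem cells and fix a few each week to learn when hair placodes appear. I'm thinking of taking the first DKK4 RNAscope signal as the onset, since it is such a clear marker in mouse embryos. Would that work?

Best answer: Start with EDAR, checked against morphology and SHH or FGF20. In uncultured human fetal skin, placodes express those genes yet give essentially no DKK4 staining. Whether organoids do likewise is unsettled, so DKK4 alone could miss the onset. Check by co-staining untreated organoids. For a probe control, first try the fetal scalp treatment on spare ones: about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. Induced signal says nothing about normal timing, so date the onset from EDAR-positive placodes in the untreated series.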